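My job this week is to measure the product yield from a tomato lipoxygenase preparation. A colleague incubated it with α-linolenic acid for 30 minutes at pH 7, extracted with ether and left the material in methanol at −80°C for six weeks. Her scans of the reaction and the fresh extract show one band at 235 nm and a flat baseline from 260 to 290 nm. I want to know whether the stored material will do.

I will use the methanol stock and quantify it normally. Storage would worry me if an epoxytriene had survived extraction, because methanol slowly turns that into two equally abundant methoxy artifacts. But such an epoxide and its diols absorb around 260 to 280 nm, and her scans show nothing there. The 235 nm band indicates ordinary diene products, which keep well in cold methanol. I will reduce a portion, esterify it and measure the hydroxides by silica HPLC against a standard, then divide by the substrate supplied.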